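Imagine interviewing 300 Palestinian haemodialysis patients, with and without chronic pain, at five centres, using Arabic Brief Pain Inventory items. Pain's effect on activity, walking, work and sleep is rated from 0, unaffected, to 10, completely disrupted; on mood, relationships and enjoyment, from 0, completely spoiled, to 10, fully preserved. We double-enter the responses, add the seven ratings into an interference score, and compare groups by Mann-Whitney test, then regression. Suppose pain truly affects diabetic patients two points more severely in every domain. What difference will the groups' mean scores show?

If I picture this study reaching a wrong answer with perfectly entered data, I have to look at what happens between the ratings and the total. Double entry confirms that the numbers were copied correctly, but it can't tell me whether they point the same way. Here they don't. Worse pain raises the ratings for activity, walking, work and sleep, but lowers those for mood, relationships and enjoyment. The standard Brief Pain Inventory runs all seven in the same direction, which is why simple addition normally works.

With two points more interference in every domain, I get eight extra points from the first four items and six fewer from the other three. That cancellation is built into the scoring, provided patients answer as asked. Someone entirely unaffected would score 30, while someone completely disrupted would score only 40.

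I also wonder whether the items might simply agree poorly in dialysis patients, whose sleep and work suffer for many reasons. That could add noise, but it wouldn't change the expected mean difference when every domain shifts by two points. Checking consistency within each block could even reassure me falsely, since both could look excellent. The warning would be negative correlations between the blocks. Neither Mann-Whitney testing nor regression on the total can restore what the addition has cancelled.

I therefore expect the diabetic group's mean to be only about 2 points higher on the 0 to 70 sum, instead of the true 14, or about 0.29 rather than 2 per item. It might still reach significance, but it would look clinically trivial. I would recode mood, relationships and enjoyment as 10 minus the rating before summing, or restore the standard anchors before interviewing. Either recovers the 14-point difference.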